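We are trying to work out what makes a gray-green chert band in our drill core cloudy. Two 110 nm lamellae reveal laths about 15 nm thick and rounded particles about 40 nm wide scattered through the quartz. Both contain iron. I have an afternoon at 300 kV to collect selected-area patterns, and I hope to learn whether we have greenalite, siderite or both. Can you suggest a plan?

The conventional choice is to minimize exposure and discard the known quartz spots, but that leaves weak mineral reflections mixed with false ones from electrons scattered by both lattices. Quartz becomes glassy under the beam sooner than your candidates do, so you can remove its spots and the double diffraction together.

Photograph important textures, calibrate, and obtain any iron valence data beforehand. Choose a sacrificial particle to begin with, as safe doses have not been measured.

Save its initial pattern, then bathe the full selected area in an ordinary imaging beam. Tighten the illumination slowly if nothing happens, staying short of full focus. Once only a diffuse ring near 4 Å remains of the quartz, stop and note flux multiplied by time to guide later exposures. Surviving spots should match their original positions, while newcomers suggest decomposition.

Treat several particles this way before indexing. Turn the laths edge-on and resolve spots 0.43 nm⁻¹ apart, because naming greenalite takes the roughly 23 Å superlattice plus the 7.2 Å layers. Test the rounded particles against siderite's 3.59, 2.79, 2.35 and 1.73 Å spacings.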